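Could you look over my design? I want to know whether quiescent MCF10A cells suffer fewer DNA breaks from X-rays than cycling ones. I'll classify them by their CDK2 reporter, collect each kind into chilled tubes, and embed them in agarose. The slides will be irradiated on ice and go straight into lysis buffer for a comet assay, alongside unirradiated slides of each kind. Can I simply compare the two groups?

Yes. Starting labels become unreliable when epithelial cells live on under stress, because many cycling cells then turn quiescent before the outcome is scored. Yours are irradiated on ice and lysed immediately, so they have no opportunity to change state. Each label describes the cell at the moment its DNA breaks.

Measure percent tail DNA, subtract each group's own unirradiated baseline, and compare the radiation-induced increase between quiescent and cycling cells across your independent replicates. Go ahead with the two groups as you have defined them.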